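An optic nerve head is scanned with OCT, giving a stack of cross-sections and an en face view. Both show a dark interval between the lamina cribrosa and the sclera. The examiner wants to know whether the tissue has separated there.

OCT brightness arises from interference with a polarized reference beam. Resolve the returning light into orthogonal, equally referenced signals E1 and E2. Conventional detection corresponds to

|E1 + E2|² = |E1|² + |E2|² + 2|E1||E2|cos δ.

Scleral birefringence shifts their phase difference δ, so the last term can cancel the others, darkening intact tissue across slices and en face. Recording both channels separately and computing |E1|² + |E2|² eliminates that term.

Hence, locate the gap in the first image, then examine the same slice in the second. Filling means artifact, while unshadowed persistence supports separation. Lacking two channels, report a suspected defect with birefringence artifact not excluded.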